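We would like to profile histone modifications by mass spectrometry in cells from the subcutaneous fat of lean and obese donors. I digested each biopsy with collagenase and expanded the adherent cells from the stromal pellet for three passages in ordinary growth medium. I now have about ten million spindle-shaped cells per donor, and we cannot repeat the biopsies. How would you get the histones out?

Isolate nuclei and extract them with acid in the standard way. That route becomes wasteful with mature adipocytes, which are over 95% fat, can yield poorly through nuclear preparations, and are better acidified whole. Your cells, however, came from the stromal pellet and were never induced to differentiate. They have no large fat droplet, their nuclei pellet readily, and their cytoplasmic protein is worth removing.

Wash the cells in cold phosphate-buffered saline. Let them swell on ice for 30 minutes in hypotonic buffer containing protease, phosphatase and deacetylase inhibitors, then Dounce until you see free nuclei under the microscope. Collect these at 1,000 × g for 10 minutes at 4°C.

Resuspend the nuclei in about five pellet volumes of 0.2 M sulfuric acid and rotate for two hours in the cold. Remove debris at 16,000 × g for 10 minutes, bring the supernatant to 25% trichloroacetic acid, and leave it on ice for an hour. Pellet the protein, rinse with cold acetone and air-dry. Confirm the core histone bands on a gel before digestion.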